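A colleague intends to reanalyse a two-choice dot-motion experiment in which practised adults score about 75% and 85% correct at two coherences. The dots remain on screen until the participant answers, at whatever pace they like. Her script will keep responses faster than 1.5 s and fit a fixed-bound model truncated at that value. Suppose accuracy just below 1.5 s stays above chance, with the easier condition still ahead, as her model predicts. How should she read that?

She can take it at face value. Concern arises when people practise against a short deadline, where estimated accuracy can fall to chance as time expires despite few misses. That finding varies between labs and calls for checking omissions and late accuracy in timed experiments.

Her participants answer at their own pace. The 1.5 s cutoff exists only in her script, so they cannot adapt to it, and simple truncation is correct. She should keep the model, report the fraction excluded, and conclude that these slower choices still reflect the motion.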